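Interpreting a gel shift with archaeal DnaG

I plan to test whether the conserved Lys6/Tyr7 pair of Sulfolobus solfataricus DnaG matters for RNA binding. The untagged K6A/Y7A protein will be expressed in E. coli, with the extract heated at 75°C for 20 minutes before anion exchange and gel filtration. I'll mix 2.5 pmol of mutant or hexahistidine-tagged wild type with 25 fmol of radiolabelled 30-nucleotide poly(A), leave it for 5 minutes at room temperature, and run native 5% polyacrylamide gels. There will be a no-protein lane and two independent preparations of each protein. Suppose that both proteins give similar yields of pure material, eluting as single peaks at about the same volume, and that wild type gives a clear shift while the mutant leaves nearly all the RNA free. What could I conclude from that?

I first wonder whether the mutant reaches the RNA properly folded, so I'll follow it through the procedure. After synthesis in E. coli, it spends 20 minutes at 75°C, where a badly destabilised protein would probably expose its core, aggregate and be lost. Instead, it gives a normal yield. On gel filtration, an aggregated or extensively unfolded protein would emerge early or broadly, yet it forms a single peak alongside wild type. It then faces only five minutes at room temperature and a native gel, which are mild conditions for a thermophilic protein. General structural damage is therefore unlikely. A small rearrangement near the N-terminus could escape these checks, but that would still mean the pair matters for binding.

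Could the wild type owe its shift to the hexahistidine tag? Histidines are mostly uncharged at the neutral to mildly alkaline pH of typical binding and gel buffers, so the tag is unlikely to create a stable poly(A) complex on its own.

From the RNA's side, there are a hundred protein molecules per strand, so even a mutant preparation with half its molecules inactive would offer plenty of partners. Nearly all the RNA staying free points to much weaker binding, or to complexes that fall apart during the run.

I would conclude that the Lys6/Tyr7 pair is important for stable poly(A) binding by DnaG, and that the defect is very unlikely to reflect global misfolding. The result does not separate the two residues' contributions, prove that they touch RNA directly, or exclude weak binding at higher concentrations.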